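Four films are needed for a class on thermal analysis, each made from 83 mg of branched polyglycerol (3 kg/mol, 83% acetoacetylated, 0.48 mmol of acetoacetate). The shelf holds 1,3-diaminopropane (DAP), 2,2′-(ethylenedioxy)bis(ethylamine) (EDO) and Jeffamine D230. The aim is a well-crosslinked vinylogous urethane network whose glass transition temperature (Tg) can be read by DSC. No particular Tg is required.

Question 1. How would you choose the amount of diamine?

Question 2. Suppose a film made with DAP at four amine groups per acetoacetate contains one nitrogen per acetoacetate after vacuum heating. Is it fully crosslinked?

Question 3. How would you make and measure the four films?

Answer 1. Most people would add plenty of DAP and pump off the surplus, expecting Tg to level off. In this polyglycerol, however, Tg peaks near stoichiometry and falls at 2.4 or more amine groups per acetoacetate, even after stripping. EDO and Jeffamine D230 do give a plateau, so the default is either one at about 1.2 amine groups per acetoacetate. Their Tg is roughly 50 to 70 °C below DAP's maximum. When that higher Tg is needed, hold DAP near 1.2 as well.

Answer 2. The nitrogen content cannot establish that. It stays near one per acetoacetate throughout the fall in Tg. At this feed, expect a lowered Tg and extra infrared bands at 1739 and 1238 cm⁻¹. One possible cause is that DAP attached at one end closes a ring instead of forming a crosslink. Another is that heating with excess DAP cleaves esters or leaves acetoacetates unlinked. Lowering the feed or switching to one of the two longer diamines works either way.

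Answer 3. Each film takes five steps.

1. Dissolve the 83 mg of polymer in 9.6 mL of THF, giving 0.05 M acetoacetate.
2. Add 0.6 diamine molecules per acetoacetate, which is 0.288 mmol. This is about 43 mg of EDO or, for a high-Tg film, 24 µL of DAP in 288 µL of THF.
3. Cast in a 5 cm Teflon dish, evaporate overnight at room temperature, and cure under vacuum for 1 hour at 85 °C.
4. Strip EDO or DAP under vacuum at 150 °C for 15–60 minutes. Jeffamine is removed by Soxhlet extraction with ethanol instead.
5. Read Tg from the second DSC heating at 10 °C/min. Expect enamine infrared bands at 1649 and 1597 cm⁻¹ without the two extra bands.

Since the class does not need a high Tg, make all four films with 43 mg of EDO each.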